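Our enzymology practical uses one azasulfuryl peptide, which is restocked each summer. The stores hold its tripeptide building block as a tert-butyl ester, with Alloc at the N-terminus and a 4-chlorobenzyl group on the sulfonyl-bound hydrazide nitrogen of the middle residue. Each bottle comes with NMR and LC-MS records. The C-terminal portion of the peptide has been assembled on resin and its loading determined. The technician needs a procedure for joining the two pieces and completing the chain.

Ordinary fragment coupling is appropriate for this preparation, and all reactions run at room temperature.

1. Match the bottle to its records, because the middle residue determines the route. A fragment with hydrogen on the sulfonyl-bound hydrazide nitrogen can come apart during activation and leave only its first residue on the support, so it requires temporary Fmoc protection. This building block has chlorobenzyl at that position and needs no extra protection.
2. Dissolve the ester in 1:1 TFA/dichloromethane and leave it for 1.5 hours to liberate the carboxyl group. Evaporate thoroughly, since leftover TFA interferes with amide formation.
3. Swell the resin in DMF and confirm that it gives a positive Kaiser test. This shows that amines are available and provides a comparison for later.
4. Add the acid, DIC and HOBt in DMF at 1.25 equivalents each, and agitate for 18 hours. The long reaction makes up for the small excess of valuable fragment.
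5. Rinse the beads, repeat the color test and submit a small cleaved portion for LC-MS. The color reports remaining amine, while the mass establishes identity for the batch record.
6. Acetylate with acetic anhydride so that unreacted chains cannot grow in later cycles. No alkylation follows, because the side chain arrived with the fragment.
7. Free the N-terminus with two 2-hour treatments of Pd(PPh3)4 at 0.2 equivalents and dimethylbarbituric acid at 7 equivalents in 3:2 dichloromethane/DMF. The latter reagent traps the allyl group released from Alloc.
8. Rinse with 0.5% sodium diethyldithiocarbamate. This removes palladium residues and is important for the couplings that follow.
9. Add the remaining amino acids by standard cycles, then cleave and purify the peptide. Record its mass and HPLC purity before dispensing it, so that the class works with material of known quality.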